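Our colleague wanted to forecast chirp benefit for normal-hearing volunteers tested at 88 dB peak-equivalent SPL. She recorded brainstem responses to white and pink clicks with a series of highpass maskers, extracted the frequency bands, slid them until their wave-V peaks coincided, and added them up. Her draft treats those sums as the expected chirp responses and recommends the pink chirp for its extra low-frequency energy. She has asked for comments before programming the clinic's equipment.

The forecast assumes that a chirp changes only each band's timing. At this level it also reduces basal amplitude, probably because low frequencies spreading to the base no longer coincide with the frequencies tuned there. Sliding click waveforms cannot reproduce that reduction.

The omission is likely to reverse her recommendation. Pink weighting leaves the percentage apical gain about the same but can cost the highest band around a third of its amplitude, whereas white costs little. She should expect less wave-V benefit with pink, and almost none for wave I.

The essential repair is to record real chirps, matched to each click in spectrum and energy. Both stimuli need quiet runs and spectrally matched maskers highpassed at 0.5, 1, 2, 4 and 8 kHz. She should subtract successive responses, align each band's pair, and integrate absolute amplitude over about 2–5 ms and 5–9 ms for waves I and V. Bootstrapping 100 × (chirp − click)/click over volunteers will reveal any basal losses, which should be reconciled with the broadband result. The expected sizes are provisional, so her measurements should settle the choice.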